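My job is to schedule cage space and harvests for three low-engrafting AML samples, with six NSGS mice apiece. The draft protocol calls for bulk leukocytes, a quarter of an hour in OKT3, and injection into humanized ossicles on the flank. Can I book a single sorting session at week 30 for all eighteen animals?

That date assumes a quick pretreatment will hold for months in cells delivered outside the bloodstream. Where treatment only tags cells, tissue probably protects some from removal, and a long experiment lets them multiply. Here they'd be T cells, and graft-versus-host disease could scatter my harvests across earlier months, before the leukemia is ready. Spare mice would run the same risk.

I should get the route changed before booking. OKT3 can fail after ossicle injection of weak AML while working intravenously, and intravenous cells seed ossicles comparably without irradiation. I'll propose 1 µg per million cells, unwashed, with 0.4–1.0 million cells per tail vein. The evidence is thin and inconsistent between labs, so week 30 stays provisional, and I'll add monthly CD3 bleeds to the calendar to check that T cells stay below 1%.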